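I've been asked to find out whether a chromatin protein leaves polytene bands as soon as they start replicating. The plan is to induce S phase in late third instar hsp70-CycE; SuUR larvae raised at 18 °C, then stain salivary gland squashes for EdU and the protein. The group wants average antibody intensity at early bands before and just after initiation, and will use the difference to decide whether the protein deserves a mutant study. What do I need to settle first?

My "just after" sample has to contain nuclei that really have just started. If I reach for the standard 37 °C shock, these glands will enter S phase piecemeal over two or three hours. I would be averaging waiting nuclei with new starters and more advanced ones, and a brief loss of the protein could vanish in the mean. We might drop a good candidate for that reason alone.

So the pulse will be 35 °C for 30 minutes, given to larvae on the verge of pupation, with recovery at room temperature. That yields the earliest patterns in each gland 70 minutes afterward and replication in every nucleus at 90. I'll dissect at both times, incubate in 4 µM EdU for 7–10 minutes, and fix without delay.

Nuclei will still differ somewhat in stage, so I'll classify each by its EdU pattern before measuring the antibody. Unshocked larvae of matching age will show me the natural replication background. I'll base the recommendation on very early nuclei compared with still unlabeled ones from the 35 °C pulse.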